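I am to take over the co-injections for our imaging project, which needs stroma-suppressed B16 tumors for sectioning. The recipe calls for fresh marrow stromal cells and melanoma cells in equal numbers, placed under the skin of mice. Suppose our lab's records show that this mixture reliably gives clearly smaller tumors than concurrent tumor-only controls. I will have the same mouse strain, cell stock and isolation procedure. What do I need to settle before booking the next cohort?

The stromal dose is the thing I should think about. In subcutaneous B16, adding fresh stroma can hide suppression: a tenth as many stromal cells as tumor cells slows growth, matching numbers slow it just a little, and twice as many leave it about the same as in controls. If I were starting from nothing, I would begin near a tenth. If I were facing a null at a high ratio, I would cut the stroma and leave the tumor dose alone.

Neither describes my position. Our equal mixture already gives clearly smaller tumors than controls injected alongside it, and that is the effect the imaging needs. There is no hidden suppression for me to recover.

Labs get different results on this, so our own comparison is what I should trust. Before claiming that the fading happens here, I would check 0.1 and 2 stromal cells per tumor cell against tumor alone, looking for the lightest two-week tumors at 0.1. To supply the sections, I will keep equal numbers, include the usual controls, and book the mice.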